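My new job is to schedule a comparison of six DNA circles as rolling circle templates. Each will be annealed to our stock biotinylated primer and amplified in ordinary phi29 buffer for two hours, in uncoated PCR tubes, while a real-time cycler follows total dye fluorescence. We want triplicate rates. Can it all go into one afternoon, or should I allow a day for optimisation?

The primer and buffer remind me of slide assays, where anchored strands sprawl into faint, many-peaked shapes, probably by sticking to the support. There it takes 15% PEG 4000 during amplification to get about one spot per captured circle.

That trouble requires a product growing on a surface. My tubes have no streptavidin, so the biotin anchors nothing, and the strands grow in solution, where I read their summed signal. Ordinary buffer will do. I'll book one afternoon, run eighteen reactions and three no-circle controls from one master mix, and compare the initial slopes.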